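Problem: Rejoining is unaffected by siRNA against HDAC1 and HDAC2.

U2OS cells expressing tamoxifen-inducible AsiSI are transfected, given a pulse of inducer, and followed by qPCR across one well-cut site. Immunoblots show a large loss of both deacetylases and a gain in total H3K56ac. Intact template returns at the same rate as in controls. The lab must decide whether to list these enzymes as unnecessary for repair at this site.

Explanation: Both immunoblot readouts are cell-wide averages. A break may need only a small number of enzyme molecules, so occupancy there can fall far less than total protein does. Recruitment may also simply happen later. The deciding evidence is what occupies the break, and what happens to the local mark, during the entire repair period.

Procedure:

1. Establish recruitment timing in cells transfected identically with non-targeting siRNA. Untransfected cells may follow a different schedule.

2. Harvest both groups before the pulse, when it ends, and through recovery, for instance at 4, 16, and 24 hours, adjusted to that timing. Split every harvest among chromatin, immunoblot, and repair qPCR.

3. Perform ChIP for HDAC1, HDAC2, H3K56ac, total H3, and IgG, keeping antibodies constant between groups. Use an amplicon adjacent to the cut, because one spanning it misses broken molecules. Add a locus far from any AsiSI site.

4. Calculate percent input and subtract IgG. For each enzyme and time, residual occupancy is the corrected knockdown value divided by the corrected control value. Use it only where the control is clearly above background.

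5. Identify recruitment against uncut cells, express H3K56ac relative to H3, and verify that both groups were cut comparably.

Interpretation: Occupancy near background with persistently high acetylation shows local suppression, and normal repair then supports dispensability. Late enzyme arrival with a falling mark suggests residual activity, though it does not prove that the remnant performed the repair. A change in some other outcome does not show that depletion was sufficient to test rejoining.

Remedy: If either enzyme arrives, or occupancy is unmeasured, record unchanged repair at the achieved depletion with the requirement unresolved. More replicates will not help. Move to degrons or a catalytic inhibitor and redo the local measurements. Supporting evidence is limited to semiquantitative work at one locus, and no percentage of knockdown is known to be enough.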